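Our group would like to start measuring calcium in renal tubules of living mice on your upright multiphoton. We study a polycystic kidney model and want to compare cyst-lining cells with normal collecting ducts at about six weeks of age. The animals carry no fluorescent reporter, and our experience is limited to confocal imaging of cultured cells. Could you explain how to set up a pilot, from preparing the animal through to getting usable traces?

I'd start with locally delivered Cal-520 AM in two or three normal littermates, then try cystic mice. Intravenous dye loads collecting ducts poorly and misses closed cysts. Arrange animal approval and surgical and micropuncture training first.

1. Give analgesia and 1.5% isoflurane, maintain 37°C, and place a venous line.
2. Exteriorise the left kidney through the flank and steady it in a cup without stretching the pedicle.
3. Dissolve 50 µg dye in 5 µL DMSO containing 20% Pluronic, then dilute to about 200 µM in saline. Micropipette it into superficial distal tubules or cysts, since dye injected under the capsule may barely reach collecting ducts. Wait 30 to 45 minutes and check that duct and cyst cells are brighter than in uninjected areas.
4. Add a coverslip and inject red 70 kDa dextran to confirm brisk capillary flow.
5. Using a 20 to 25× water objective at about 920 nm, record within 80 µm of the surface at 5 to 10 Hz for five minutes. Finish with local ATP (100 µM) as a positive control.
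6. Correct motion, outline cells, subtract background and calculate ΔF/F₀, taking F₀ between peaks. Compare event frequency and duration, treating each mouse as one replicate. Normal ducts can oscillate spontaneously, probably driven by flow, so quieter cysts may simply lack flow.

Afterwards, stain for aquaporin-2 to check the cysts' origin. If loading fails, fresh kidney slices suit your confocal experience. For a long study, breed in a Cre-dependent reporter such as ratiometric Salsa6f, checking that the Cre won't alter your disease model.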